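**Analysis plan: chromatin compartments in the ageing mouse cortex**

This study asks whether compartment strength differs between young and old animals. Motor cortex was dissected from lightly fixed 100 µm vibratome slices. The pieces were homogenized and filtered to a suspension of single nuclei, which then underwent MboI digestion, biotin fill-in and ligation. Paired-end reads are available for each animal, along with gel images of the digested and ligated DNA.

Slice thickness limits MboI digestion when the enzyme must work inside intact fixed tissue, in which case sections should be about 10 µm. Here the nuclei were released before digestion, so the 100 µm slices served only to guide dissection and require no special treatment.

We will follow the standard Hi-C workflow. After reviewing the gels, we will map reads, remove duplicates and invalid pairs, match sequencing depth and balance the matrices. We will then calculate compartment strength and compare ages, treating each animal as one replicate.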